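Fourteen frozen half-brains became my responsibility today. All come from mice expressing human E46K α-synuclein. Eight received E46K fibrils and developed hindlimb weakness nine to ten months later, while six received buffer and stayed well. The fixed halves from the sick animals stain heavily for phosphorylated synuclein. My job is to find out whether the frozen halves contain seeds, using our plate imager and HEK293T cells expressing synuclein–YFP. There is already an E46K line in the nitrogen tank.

A bright spot appears in this assay when a seed enters a cell, recruits the tagged protein and keeps growing while the culture doubles roughly every day. So my signal probably depends on speed as well as fit. These aggregates had most of a year to build up in neurons that never divide. That could mean a slow strain, although a low dose would also delay disease.

The line in the tank could therefore read blank on all eight. I'll use full-length E46K,A53T α-synuclein–YFP, keeping E46K for compatibility and adding A53T for faster aggregation. The speed argument hasn't been tested directly, so I'll run the existing line alongside to see which detects my stained cases.

At about day four, I'll divide total aggregate fluorescence by cell count and compare each line with its own buffer-brain wells. I should expect considerable scatter between mice. If a stained brain gives nothing, I'll blot for insoluble synuclein and suspect the reporter first. If it responds, I'll confirm that leftover inoculum would be too dilute to explain the signal.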